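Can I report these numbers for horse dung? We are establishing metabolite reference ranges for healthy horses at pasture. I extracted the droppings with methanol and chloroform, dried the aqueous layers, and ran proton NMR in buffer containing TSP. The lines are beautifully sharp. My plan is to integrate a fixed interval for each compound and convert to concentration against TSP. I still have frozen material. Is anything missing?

**Best answer:** Your ranges could come out too high, especially for scarce compounds. Even with sharp lines, these extracts can carry broad, variable signal at 1–5 ppm, which integration counts as metabolite. Overlay the spectra at equal scale and magnify that region. If the baselines spread apart, prepare fecal water throughout using well-rinsed 3 kDa filters. Alternatively, filter a few matched aliquots as references. In each unfiltered spectrum, subtract from every point the minimum within ±175 Hz, then re-zero on an empty region. Tune that width to match the filtered baselines, apply it to every horse, and integrate again.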